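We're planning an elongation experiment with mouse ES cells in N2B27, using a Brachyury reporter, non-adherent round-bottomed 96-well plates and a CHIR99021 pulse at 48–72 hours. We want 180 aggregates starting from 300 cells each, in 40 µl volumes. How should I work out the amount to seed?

You need to translate a number of finished objects into a number of portions. That depends on how many objects each portion forms, a ratio that can shift when either medium or vessel changes. With these cells, N2B27 brings a known exception to mind: hanging drops of about 800–1,000 cells typically form several unequal aggregates. The cause is unknown, but assuming one per drop gives too low a count and too large a size.

That exception involves both N2B27 and a hanging drop, and you have no drops. In round-bottomed wells, cells in this medium gather into a single aggregate, so calculate in the usual way.

Prepare 10 ml at 7,500 cells per ml and dispense 40 µl per well into two plates. That gives 192 wells of 300 cells, including twelve spares. Take your routine look at 48 hours, then add the pulse.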